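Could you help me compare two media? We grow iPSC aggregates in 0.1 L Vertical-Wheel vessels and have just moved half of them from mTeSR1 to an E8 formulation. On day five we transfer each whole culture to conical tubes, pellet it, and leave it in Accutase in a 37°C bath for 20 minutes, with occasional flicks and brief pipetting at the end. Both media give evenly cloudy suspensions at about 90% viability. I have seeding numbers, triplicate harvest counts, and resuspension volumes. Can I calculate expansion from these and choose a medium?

Your aggregates are dissociated in tubes, without stirring, so you can use those counts in the ordinary way.

A medium change calls for more suspicion when the wheel itself breaks up the aggregates, turning quickly in a small volume of enzyme. Many cells can then disappear, possibly through shear, while the survivors show good viability. One detects that loss by comparison with a sample digested gently in a tube. Your entire harvest already gets that gentle treatment, so a separate reference would just repeat it.

Here is how I would proceed.

1. Average the triplicate viable counts for each vessel, correct for any counting dilution, and multiply by the resuspension volume. This gives total viable cells harvested.
2. Divide that total by the viable cells seeded to get fold expansion. Treat each vessel as one replicate, since repeated counts of one suspension tell you only about counting precision.
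3. Reseed both arms at the same density, and keep the feeding schedule, culture speed, harvest day, and tube digestion matched. Record whether the cells were adapted to the new medium, because your conclusion will apply to those conditions.
4. Continue for at least three consecutive passages, photographing the aggregates before each harvest. One good passage does not establish that a medium will sustain the line.
5. Multiply successive fold expansions and plot the logarithm of the running product against days in culture. A straight line indicates steady growth, and the slopes let you compare the media.
6. Run your usual pluripotency and karyotype checks at the end.

Decide beforehand how much difference in expansion you would tolerate. If the E8 cultures stay within that margin, keep their morphology, and pass your quality checks, go ahead and switch with the harvest you already use.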